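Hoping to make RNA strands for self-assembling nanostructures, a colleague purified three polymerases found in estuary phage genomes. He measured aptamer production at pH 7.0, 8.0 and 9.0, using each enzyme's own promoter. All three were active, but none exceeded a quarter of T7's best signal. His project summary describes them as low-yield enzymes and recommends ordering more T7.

Retest all three at pH 6.5 before writing them off. Some phage polymerases have a peak there so steep that a series ending at 7.0 misses most of it, and output can be several times that in T7 buffer. He should compare 40 mM MES at 6.0 and 6.5 with HEPES at 7.5, including T7, and read everything after dilution into one neutral dye buffer. Each enzyme should then be judged at its own best pH. Nobody knows how widespread this preference is, but one plate will check his three.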